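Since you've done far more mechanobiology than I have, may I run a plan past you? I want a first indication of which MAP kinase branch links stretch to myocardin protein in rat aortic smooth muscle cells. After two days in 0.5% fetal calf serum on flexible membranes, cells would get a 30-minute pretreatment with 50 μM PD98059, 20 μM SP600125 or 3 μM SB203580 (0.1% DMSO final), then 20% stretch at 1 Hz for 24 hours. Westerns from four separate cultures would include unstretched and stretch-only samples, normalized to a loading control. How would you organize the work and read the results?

Let's draw each culture as one complete set: unstretched, stretch alone, and stretch with each inhibitor. We keep everything on identically coated membranes, leave the drugs in throughout, harvest together and run each set on one blot.

Could the DMSO itself change the response? To mislead us, it would have to remove much of the stretch effect, which is unlikely at 0.1%, a level these cells generally tolerate well. All three drug groups also share that concentration, so any one that retains the full response argues against a solvent effect. We can simply add matching DMSO to both controls.

Next we consider selectivity. PD98059 blocks MEK activation upstream of ERK, SP600125 inhibits JNK, and SB203580 inhibits p38α/β. These are conventional doses, although SP600125 at 20 μM also hits other kinases. That makes a JNK assignment more tentative, but is acceptable for a first indication.

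We might also wonder about cell loss after a day of strong stretch in low serum. Modest loss is handled by equal protein loading, while damage extensive enough to mimic inhibition should be apparent under the microscope and in the protein yield.

So we can run this as planned. We express normalized myocardin relative to each culture's unstretched sample, confirm that stretch changes it, and ask which drug removes that change. If stretch gives, say, twofold induction, and PD98059 brings it near baseline while the others leave it near twofold, ERK is our leading candidate. The same logic applies to JNK or p38. Partial reductions with two drugs suggest shared input, while equal suppression by all three would send us back to the vehicle control and cell health. We then follow up the best candidate with an unstretched inhibitor group, an early phosphorylation readout and an independent inhibitor or knockdown.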